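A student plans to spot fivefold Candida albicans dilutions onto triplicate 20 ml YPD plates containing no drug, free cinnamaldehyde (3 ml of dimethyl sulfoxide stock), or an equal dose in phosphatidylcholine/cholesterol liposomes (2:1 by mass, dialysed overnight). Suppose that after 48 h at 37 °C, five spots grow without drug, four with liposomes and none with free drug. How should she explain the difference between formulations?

Let's write down what each plate contains besides cinnamaldehyde. The free-drug plate gets 3 ml of dimethyl sulfoxide in 20 ml, which is 15% by volume, or 13% if added on top. Susceptibility tests normally keep it around 1% or below. It disturbs membranes and slows Candida at a few percent, and at this level we would expect severe or complete inhibition. The solvent alone could erase all five spots, and the drug-free plate, with no matching solvent described, cannot reveal that.

Next we have the lipids. Could they account for the lost spot on the liposome plate? Phosphatidylcholine and cholesterol are generally well tolerated by yeast, so direct inhibition is unlikely. They are more likely to hold some drug and reduce its availability.

Then we follow the handling. Cinnamaldehyde is small, somewhat water-soluble and membrane-permeable, so a substantial share could escape during overnight dialysis. The doses are equal only if she measures the liposomal content afterwards. Losing just the last spot suggests modest inhibition, nominally one fivefold step, and that could reflect a reduced dose as easily as slow release.

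So she shouldn't conclude that free cinnamaldehyde is more potent, or that encapsulation holds it back. The likeliest sufficient explanation for the blank plate is solvent toxicity, with the drug's contribution unknown. We would make the stock at least fifteen times more concentrated, add no more than 0.2 ml per plate, and match that solvent level throughout. With solvent-only and empty-liposome plates, and dosing based on cinnamaldehyde measured after dialysis, she can then compare the formulations.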